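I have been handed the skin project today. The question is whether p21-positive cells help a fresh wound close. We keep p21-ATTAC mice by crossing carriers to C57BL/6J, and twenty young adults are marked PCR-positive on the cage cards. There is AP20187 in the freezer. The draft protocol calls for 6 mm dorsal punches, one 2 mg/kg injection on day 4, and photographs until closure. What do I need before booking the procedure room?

First I must breed homozygotes, confirming zygosity by genomic qPCR. Our backcrossed carriers are heterozygous, and one copy probably supplies too little caspase at this dose, so a null would be inconclusive. Intercrossing gives one quarter homozygotes.

I will also move the injection to just before wounding, because edge cells make p21 from stored mRNA in as little as 90 minutes and matter most early. I will compare closure against vehicle-treated homozygotes on days 1–3. The evidence is thin and varies between labs, so I will check dermal depletion by staining p21 protein at 24 hours.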